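When using ammonium acetate and oxalate extractions to estimate early weathering products in crushed rock, beware of subtracting the yield of unreacted rock. Basalt, rhyolite, granite and schist at 250–500 µm give larger extractable pools before leaching than after about 20 months in oxic columns, with or without organisms. The drop is greatest in glass-rich basalt and occurs despite wet sieving and repeated rinsing. Subtraction then underestimates secondary material badly enough to turn negative. The extracts are generally about ten times the leachate and biomass pools combined, so a 10% baseline shift can rival both together.

Both reagents dissolve some starting material, such as carbonates and reactive primary phases, so uncorrected yields do not measure new products either. One possible reason for the drop is that grinding leaves reactive faces, fines and microfractures that weathering consumes. Alternatively, the rock may already hold glass, carbonate or older weathering products that leach out, age or become coated.

Check your prepared rock by extracting triplicates, alongside reagent blanks, before leaching, after the first few months and at the end of the run. A fall shows that the unreacted yield is not a fixed baseline. Steady or rising yields do not prove that it is fixed, since new products can mask a loss.

If yields fall, the first thing to try is comparing treatments against replicated control columns leached for the same time. This gives relative effects rather than amounts of secondary mineral.

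One way to extract is to shake 1 g of rock in 40 mL of 0.2 M ammonium acetate (pH 4.5) for 60 minutes, then the pellet in 40 mL of 0.2 M ammonium oxalate (pH 3.0) for 2 hours, both at room temperature. Centrifuge each extract at 4700 rpm for 20 minutes and filter at 0.45 µm.

Report cumulative leachate plus biomass uptake, less inputs, separately as a minimum for element release. Before claiming secondary phases, seek independent evidence, for example by examining grain surfaces.

For other grain sizes, durations or extractants, pre-leached grains, field material and mature soils, take the cheap precaution of reporting initial and final yields side by side, and look for a fall in a pilot before adding costly controls. Subtraction is valid when the starting material's contribution stays constant or is negligible beside the new products. By default, report acetate-extractable and oxalate-extractable pools, and call any difference from unreacted rock a net change in extractability.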